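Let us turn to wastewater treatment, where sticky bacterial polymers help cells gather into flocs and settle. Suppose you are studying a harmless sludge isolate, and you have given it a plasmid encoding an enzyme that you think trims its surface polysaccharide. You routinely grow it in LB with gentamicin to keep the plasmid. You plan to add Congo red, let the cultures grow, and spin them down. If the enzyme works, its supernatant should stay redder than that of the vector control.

Now, what does the spectrophotometer actually tell you? It tells you how much dye stayed in solution, and nothing about why the rest left. Gentamicin can itself precipitate Congo red. Both tubes could turn pale, and you might dismiss a perfectly good enzyme. Putting gentamicin in the blank will not rescue you, because you still have less dye to work with, and cells may change how much falls out.

So end selection with the overnight. Pellet those cells, resuspend them in plain LB, and inoculate at equal densities into dye medium without gentamicin. Keep it out of the controls too. After incubation, disperse, centrifuge and read at 490 nm. Subtract the reading of a dye-free culture, divide by that of cell-free dye medium, and take the result from one. That is your fraction bound, which you normalize to biomass if growth differs. Plate with and without gentamicin to see whether the plasmid stayed.

Please do not conclude that all antibiotics are forbidden. The evidence is qualitative, concerns gentamicin in liquid LB, and does not settle what happens in agar. Test any additive by incubating it in sterile dye medium, spinning, and looking for a red pellet or lost absorbance.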